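A treatment can ruin a specimen for most purposes while sparing the small part that an assay reads.

Diagnostic sequencing of tuberculosis cultures offers an example. Alkali separates DNA strands, and transposase-based library preparation needs them paired. Nevertheless, certain alkaline extracts sequence well after clean-up. Enough DNA survives or re-forms, although nobody knows how.

Spiders kept for years in 95% ethanol at room temperature seem equally unpromising as sources of RNA. Yet they can yield thousands of coding sequences, probably because dehydration slows decay and overlapping fragments suffice for assembly. In both cases, reasoning from the damage alone would discard a workable method.

**Worked case**

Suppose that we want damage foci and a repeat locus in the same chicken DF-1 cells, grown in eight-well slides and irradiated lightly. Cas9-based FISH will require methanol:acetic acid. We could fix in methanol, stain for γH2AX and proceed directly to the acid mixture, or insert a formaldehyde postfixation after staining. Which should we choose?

The extra fixation rests on an untested belief that the next step erases the signal. Such beliefs tend to underrate material that is firmly retained. The acid corresponds to the alkali or the years in storage, and bound antibody to the usable nucleic acid. Protecting it needlessly could cost FISH signal, since crosslinks probably impede Cas9.

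Unlike those extracts, however, this specimen must be labelled before the insult. Methanol:acetic acid extracts histones and largely abolishes later staining. In human U2OS cells, completed staining can withstand it uncrosslinked, with similar counts but sometimes poorer contrast and colocalization. Laboratories disagree, and chicken cells need their own test.

Pilot the direct route: methanol for 5 minutes at −20°C, both antibodies, then fresh 1:1 methanol:acetic acid for 20 minutes at −20°C. Adopt it if counts after FISH match methanol-only wells, particularly at the lightest dose.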